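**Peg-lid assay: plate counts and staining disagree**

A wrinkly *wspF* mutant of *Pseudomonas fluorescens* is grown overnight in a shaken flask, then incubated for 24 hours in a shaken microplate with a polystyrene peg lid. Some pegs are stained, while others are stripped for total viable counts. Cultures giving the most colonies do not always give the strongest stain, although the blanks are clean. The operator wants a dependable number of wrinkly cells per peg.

**Possible cause.** The total may combine two populations. Smooth variants, probably suppressors spared the cost of excess matrix, can become common within a single preculture and assay. Growing on a peg does not prove that a cell is wrinkly. A smooth share of around 20–40% would make the total about 1.25 to 1.7 times the wrinkly count. This is a tentative expectation borrowed from beads, so determine the value for pegs directly.

**Remedy.** The essential measurements are in steps 3 and 5.

1. Grow at least three precultures, each from its own wrinkly colony, without further liquid transfers.
2. Break up aggregates so that pipetting does not favor free smooth cells. Try sonicating for 10 seconds at 30% amplitude, then adjust after checking clumping and survival.
3. Plate every preculture at inoculation and count both colony types.
4. Dilute 1:100 into wells, allowing paired pegs for each culture, and shake at 28°C for 24 hours.
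5. Detach one peg, vortex it in a known volume, and plate dilutions. Score smooth and wrinkly colonies separately, with an age-matched ancestor for reference. Inspect the suspension, since surviving wrinkly clumps exaggerate the smooth share.
6. Stain its partner in 0.1% crystal violet for 15 minutes, wash three times, elute with 95% ethanol, and read at 590 nm.
7. For each type, calculate colony-forming units per peg as colonies × dilution factor × recovery volume / plated volume.
8. List total counts, wrinkly counts, and smooth / (smooth + wrinkly) by replicate. Compare preculture and peg fractions to locate any increase.
9. Restreak smooth colonies to test inheritance. If contamination is a concern, sequence *wspF*. Suppressors keep the original mutation, while ancestral contaminants and true revertants lack it.

**Interpretation.** Stain and counts may still diverge, because biomass includes matrix. Both describe a mixture, and even the wrinkly count cannot predict how a pure population would perform.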